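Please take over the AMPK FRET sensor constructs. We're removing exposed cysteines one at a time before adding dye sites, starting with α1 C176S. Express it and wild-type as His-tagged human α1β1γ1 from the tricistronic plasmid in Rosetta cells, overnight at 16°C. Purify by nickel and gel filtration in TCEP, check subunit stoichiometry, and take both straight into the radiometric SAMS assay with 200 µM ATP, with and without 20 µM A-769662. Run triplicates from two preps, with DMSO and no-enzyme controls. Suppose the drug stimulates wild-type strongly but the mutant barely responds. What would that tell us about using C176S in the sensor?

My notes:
Before ordering primers, I need to know what a dead drug response would mean. Oxidation seems an unlikely explanation, since both proteins stay in TCEP and the mutant has one fewer thiol. Loss of β1 would remove half the drug site, but gel filtration and the stoichiometry check should catch that. ATP and DMSO are matched, and 20 µM should be ample for a normal β1 complex.

What bothers me is going straight from bacteria into the assay. Rosetta supplies no upstream kinase, so the activation-loop threonine, conventionally Thr172, will be essentially unphosphorylated. In that state, strong stimulation by A-769662 depends on phosphorylated β1 Ser108, which helps form the pocket between the carbohydrate-binding module and the kinase domain. AMPK puts that phosphate on itself during expression, so each construct arrives with however much its own weak basal activity managed overnight.

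Cys176 sits in the activation loop, just beside that threonine. If serine there lowers the activity of the unphosphorylated kinase, the mutant could come off the column short of phospho-Ser108 and ignore the drug despite having an intact pocket and intact allosteric coupling. Two preps would reproduce this faithfully, and the subunit gel would look fine. I could then discard a usable substitution and leave a reactive cysteine to compete for dye.

So that result alone wouldn't tell us C176S is unsuitable. I'm confident the ambiguity is real, though I can't predict whether this mutation actually reduces autophosphorylation.

I'll make both proteins as requested, with two additions. I'll measure Ser108 phosphorylation in each prep, and I'll treat an aliquot of each with CaMKK2 and MgATP so that the activated enzyme can fill Ser108 before I repeat the comparison. Fold stimulation will shrink after activation, so the benchmark is identically treated wild-type. If the mutant responds normally once phosphorylation matches, C176S stays, with that treatment built into sensor preparation. If it still fails, I'll try another residue there.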